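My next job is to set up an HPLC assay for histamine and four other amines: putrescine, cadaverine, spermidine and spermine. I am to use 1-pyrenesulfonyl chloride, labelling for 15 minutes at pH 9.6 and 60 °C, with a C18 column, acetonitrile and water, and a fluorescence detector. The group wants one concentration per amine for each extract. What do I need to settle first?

I would normally count on five peaks for five amines, but here I should expect seven. Histamine gives three, far apart, while the others give one apiece. I mustn't dismiss the extras as incomplete reaction, since all three have the doubly labelled mass. Isomers arising from imidazole tautomerism are the likely explanation.

I'll inject the amines individually, with histamine at two strengths next to a reagent blank. I'll search the whole gradient for peaks that follow its concentration and verify them at m/z 640–641. The last sits just behind cadaverine, so I want a resolution of at least 1.5 there. Then I'll add the histamine areas in standards and extracts, using standard addition for any fish.

Can I count on adding them to work? Not entirely. It gives linear calibration, but I have no firm grounds for calling it better than one peak, and changing shares could skew it if the peaks respond unequally. I'll start with the sum, and check linearity, repeatability and the shares in standards and spiked extracts before releasing numbers.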